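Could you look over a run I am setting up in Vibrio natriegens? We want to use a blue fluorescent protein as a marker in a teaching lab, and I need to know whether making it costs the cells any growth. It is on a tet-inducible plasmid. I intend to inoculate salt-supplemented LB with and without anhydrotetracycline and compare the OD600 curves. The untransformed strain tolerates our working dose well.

A host's tolerance of anhydrotetracycline does not guarantee tolerance once it carries the vector. In E. coli, dosing at inoculation can slow cells with an empty tet plasmid, which can either mimic a protein's cost or obscure it. Waiting until OD600 0.5 can avoid this. I do not know whether either point holds in Vibrio, so settle the timing first.

Dose your empty-vector strain at OD600 0.1, 0.25 and 0.5, each beside a solvent control. Pick the earliest density at which the paired curves coincide. If none qualifies, use less inducer or wait longer, and make sure the marker strain still fluoresces.

Next, grow at least three independent cultures per plasmid to that density and divide each between inducer and solvent. Fix the endpoint in advance, keeping it short for such a fast grower, and dilute dense samples before reading. Work out doublings as log2(final OD / OD at induction), then subtract uninduced from induced. The marker has a cost if its value falls below the empty vector's, although a short window may miss a slight one.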